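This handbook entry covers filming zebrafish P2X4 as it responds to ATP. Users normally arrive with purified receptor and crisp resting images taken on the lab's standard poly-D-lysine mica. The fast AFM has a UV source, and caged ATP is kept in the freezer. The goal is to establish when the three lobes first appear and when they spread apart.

Reusing the resting-image surface could make a healthy receptor look inactive, or stretch a response of seconds into minutes.

1. Leave out the polylysine, because firm attachment may hinder the subunits. Cover fresh mica with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes to weaken adhesion. This choice matters most.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Exclude calcium, which can suppress the wider spreading.
3. Adsorb receptor for about 30 minutes and rinse gently, keeping at least ten separate particles in view for averaging.
4. Add 200 µM caged ATP in darkness, with its release calibrated. Scan a baseline at two frames per second, then flash to define time zero.
5. Accept movement as the price of responsiveness. Locate, align and average about ten particles per time point, without imposing symmetry or favouring lobed ones, since both exaggerate change.
6. Run UV-only and washout controls to establish ATP dependence. The surface effect has not been cleanly isolated, so match pH and delivery when checking it yourself.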